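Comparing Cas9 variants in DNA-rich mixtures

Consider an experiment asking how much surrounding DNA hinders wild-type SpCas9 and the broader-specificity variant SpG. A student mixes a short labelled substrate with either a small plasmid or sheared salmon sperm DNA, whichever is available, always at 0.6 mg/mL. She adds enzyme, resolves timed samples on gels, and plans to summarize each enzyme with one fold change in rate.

Equal weights of different competitors can have very different effects. At this dose, plasmid mainly slows cleavage. Sheared genomic DNA can also cap wild-type product near one fifth, with little additional slowing, and suppress relaxed variants below detection. Rates alone therefore understate inhibition.

Titrate each competitor independently from 0.01 to 0.6 mg/mL, including a competitor-free control. Fit the fraction of total substrate cleaved to one or two exponentials with free amplitudes, and report amplitudes beside rates. Compare enzymes within one competitor, at a dose that lets both form measurable product.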